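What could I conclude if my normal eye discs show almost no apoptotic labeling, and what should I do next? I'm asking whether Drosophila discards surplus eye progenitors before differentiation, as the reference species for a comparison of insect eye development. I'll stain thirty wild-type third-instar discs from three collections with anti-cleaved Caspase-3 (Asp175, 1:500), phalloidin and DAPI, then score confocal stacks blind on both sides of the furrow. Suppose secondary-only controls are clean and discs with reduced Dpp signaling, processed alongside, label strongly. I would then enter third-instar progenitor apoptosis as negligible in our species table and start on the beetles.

Thirty discs with a few thousand progenitors each provide around a hundred thousand cells, so sampling is ample. Three collections and blind scoring make an odd batch or observer bias unlikely, while clean secondary controls address false positives. The harder question is what fraction of real deaths would be visible.

How many should you expect? Suppose a dying cell is recognizable for an hour or two during a roughly 48-hour instar. Losing ten percent of the population would then label only about 0.2 to 0.4 percent at once, or four to eight cells among two thousand. If the stain detected just a quarter of those, meaningful loss would appear as one or two cells per disc, easily read as almost nothing.

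Does the Dpp control exclude such underdetection? It shows that the antibody penetrates and recognizes heavy, induced apoptosis. But a disc with hundreds of dying cells would still label strongly if most were missed, and corpses may accumulate when clearance is overwhelmed. Scattered, promptly engulfed cells in normal tissue are a more demanding target.

Is poor sensitivity plausible here? The antibody was raised against a mammalian caspase epitope and works in flies through cross-reactivity, reporting Dronc-dependent cleavage. Nothing in the design measures its efficiency for normal deaths. That risk matters especially in a reference species, because different cross-reactivity in beetles could masquerade as an evolutionary difference. More discs stained identically would retain the same bias.

For now, you could conclude only that this antibody detects little apoptosis in normal discs. Before filling in the table, spend a few days staining fresh wild-type discs for cleaved Dcp-1, a fly effector caspase, together with TUNEL, and count labeled cells per progenitor by distance from the furrow so that a narrow band is not averaged away. If both remain near zero, enter apoptosis as rare, with that measured bound, and start the beetles. If they reveal reproducible death ahead of the furrow, record progenitor apoptosis as present and base the comparison on the more sensitive readout.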